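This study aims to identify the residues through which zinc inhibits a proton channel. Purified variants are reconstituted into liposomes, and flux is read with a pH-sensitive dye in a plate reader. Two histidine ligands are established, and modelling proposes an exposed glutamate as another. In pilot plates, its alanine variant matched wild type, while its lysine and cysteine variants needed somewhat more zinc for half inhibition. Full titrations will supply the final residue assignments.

**Primary comparison.** The alanine variant will carry the most weight. If it still matches wild type, we will report the glutamate side chain as unnecessary for inhibition and its contact as doubtful, though not excluded. Modest lysine or cysteine shifts will not reverse that decision, however statistically significant. Counting any responsive variant as support would mistake long-range repulsion or an introduced sulfur contact for native coordination.

**Curve analysis.** Only variants with adequate incorporation and flux will qualify. Titrations will span submicromolar to millimolar zinc, with an essential-histidine mutant defining background. We will compare a single-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2), where v/v0 is normalised flux, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Both K1 and f will be reported.

**Follow-up.** A silent alanine will trigger remodelling and mutation of other nearby candidates. Because evidence from different laboratories is inconsistent, we will seek a zinc-bound structure to check our interpretation before assigning the contact.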